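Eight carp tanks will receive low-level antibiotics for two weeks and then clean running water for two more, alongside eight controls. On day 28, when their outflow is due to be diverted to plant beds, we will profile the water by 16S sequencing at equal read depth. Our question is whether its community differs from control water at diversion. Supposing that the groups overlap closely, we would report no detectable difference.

Reviewers often fear that uneven sequencing will distort such comparisons, but depth is matched here.

The design does judge a disturbance long after its source is switched off, and continuing turnover can make a large early effect invisible. Indeed, tank water can lose its antibiotic signature within a week, probably by being exchanged, while fish skin stays altered. That would mislead anyone asking whether the drugs ever changed the water.

These authors ask only what the water is like at diversion, and they sample on that very day. Any fading beforehand is part of the true answer, and an earlier peak could not change it.

I support the proposal unchanged. They should compare treated tanks with the day 28 controls and give the effect size alongside significance. If the groups overlap, they can describe that day's water as having no detectable disturbance.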